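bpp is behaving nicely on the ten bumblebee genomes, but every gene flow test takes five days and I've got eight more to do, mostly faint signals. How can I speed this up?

If you are comparing marginal likelihoods for each test, switch to the Savage-Dickey density ratio. It gives a Bayes factor from one ordinary run of the introgression model, with no null run or series of power posteriors.

1. Choose a negligible value of phi, such as 0.001, and divide the prior probability of falling below it by the fraction of posterior samples below it. With a uniform prior and 0.001 percent of samples below the cutoff, the Bayes factor is 100. Check 0.005 and 0.01 too. If no samples fall below, report the support as a bound. Try this on a finished test first.

2. Put compatible events into one model, since each phi can be tested from the same chain. Two or three per model is a sensible start, because competing events on neighboring branches can mix badly.

3. Run the remaining models simultaneously if you have the cores. Time short runs at 4, 8 and 16 threads, keeping each job on one CPU socket and pinning jobs to different cores. Several modest jobs usually beat one large one.

4. Shorten chains that are longer than needed. Aim for two agreeing seeds and an ESS of at least several hundred for phi, extending borderline tests because they depend on the tail of the posterior. Turn on checkpointing, and use JC69 if the species are closely related.

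5. If it is still too slow, split the loci into random halves and run both at once with all ten genomes. This costs some power but provides replication.

Be careful about dropping species, because with one sequence per species a faint signal can appear or vanish depending on which species and other events are modelled. Start the full runs first, and meanwhile try the donor, recipient, their closest relatives and an outgroup, keeping any lineage involved in major gene flow. Fit both sets with and without those major events. Neither set is necessarily right, so report conflicting verdicts as unresolved.

Avoid discarding loci, because faint signals need them most. D statistics in Dsuite can help you decide which tests to run first, but they miss gene flow between sister species, so a negative result is no reason to drop one. If your genomes come from haploid males, make sure phasing is off.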